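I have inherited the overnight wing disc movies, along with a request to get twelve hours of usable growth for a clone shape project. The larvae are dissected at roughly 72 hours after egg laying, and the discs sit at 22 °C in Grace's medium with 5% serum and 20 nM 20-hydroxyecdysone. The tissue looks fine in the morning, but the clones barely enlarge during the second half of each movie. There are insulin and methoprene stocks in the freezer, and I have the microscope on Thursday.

I should try adenosine deaminase (ADA) at 8.3 ng/ml before thawing either hormone. That means making a fresh 10 µg/ml dilution and putting 41.5 µl into 50 ml of our medium.

My reasoning is that adenosine outside cells can suppress their proliferation. A larva secretes enzymes to remove it, whereas my discs depend on a recipe designed mainly for older tissue. Reaching for insulin would leave that possibility untested, and methoprene reportedly offers no benefit here.

On Thursday I will divide siblings between ADA and vehicle as I dissect, keeping some from both groups out of the light. I care most about late mitoses and late volume gain. I will average three successive frames per hourly volume and plot ln(V₂/V₁)/(t₂ − t₁), since an overnight mean could conceal another stall.

Longer growth with ADA would implicate the medium without proving that adenosine was responsible. The evidence is only qualitative, so I will note the enzyme activity and serum lot and titrate if needed. If nothing improves, oxygen, compression and insulin signalling come next.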